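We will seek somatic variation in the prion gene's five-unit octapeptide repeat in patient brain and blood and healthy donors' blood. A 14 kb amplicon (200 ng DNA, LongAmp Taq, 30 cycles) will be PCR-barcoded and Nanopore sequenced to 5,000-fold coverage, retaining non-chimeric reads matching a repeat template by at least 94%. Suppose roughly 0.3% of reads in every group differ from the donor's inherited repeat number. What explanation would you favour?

I make 0.3% of 5,000 reads about fifteen reads per sample. The 200 ng input contains roughly 60,000 copies of the locus, so true variation at that level would mean about 180 starting molecules. That is detectable in principle, but I am seeing their descendants after 30 cycles plus a barcoding PCR.

Could Nanopore errors explain it? They are mostly substitutions and short indels, whereas a repeat change requires a clean gain or loss of 24 bases. Template matching should make that a minor contribution.

The polymerase worries me more. These similar, GC-rich units can fold and misalign during copying, and incomplete products can reanneal out of register. Either route creates a real DNA molecule with whole repeats added or, more often, lost. It would match an alternative template well and pass the chimera filter. Over roughly twenty to thirty effective doublings, a rate of only a few events per ten thousand copies would yield 0.3%, which is quite plausible for a tandem repeat.

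Genuine mosaicism could occur in everyone, but I would expect it to vary with tissue, age or disease. The same frequency in brain, patient blood and healthy blood fits their shared amplification better.

I therefore favour a PCR-generated background, and would not report 0.3% as a somatic mutation frequency, although rarer real variants could lie beneath it. I would put a sequence-verified five-repeat clone through the workflow at matched copy number, vary the cycle count, and sequence the same clone unamplified. I expect variants to appear with amplification. Looking below that background would require amplification-free Cas9 enrichment at sufficient depth, or molecular identifiers attached before PCR.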